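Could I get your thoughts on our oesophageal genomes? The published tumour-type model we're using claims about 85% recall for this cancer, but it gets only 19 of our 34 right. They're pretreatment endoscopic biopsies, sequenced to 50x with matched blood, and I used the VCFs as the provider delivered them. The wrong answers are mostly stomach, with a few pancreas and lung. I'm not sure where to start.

My best bet is that much of this is real overlap with stomach cancer. Oesophageal adenocarcinoma, especially at the junction, is genomically very close to chromosomally unstable gastric cancer. Still, 56% is too far below 85% to blame on chance, so start by listing histology, site, purity, SNV count and the top three predictions for all 34.

If the stomach calls are junctional or distal adenocarcinomas with oesophagus a close second, report a combined gastro-oesophageal class, alongside the original score. Check whether the lung calls are squamous. Many models were trained only on oesophageal adenocarcinoma, in which case squamous tumours should be assessed separately.

Next I'd suspect low tumour content, which is common in endoscopic biopsies and costs you mutations even at 50x. If the misses cluster below roughly 20 to 30% purity, with low SNV counts, flag them as unreliable, then sequence deeper or extract from a richer biopsy.

The third possibility is the VCFs, and this is the cheapest to fix. Providers often include failed calls, so keep only somatic PASS variants, confirm that the genome build matches the model's, and rerun.

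If none of that explains it, recall a few right and wrong cases with the authors' pipeline. Should they still fail, the published recall may simply not transfer, particularly if it came from cross-validation within one cohort.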